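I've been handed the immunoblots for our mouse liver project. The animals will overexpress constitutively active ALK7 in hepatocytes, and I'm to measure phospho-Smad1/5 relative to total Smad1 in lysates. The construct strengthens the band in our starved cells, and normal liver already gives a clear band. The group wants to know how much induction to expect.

My band will pool phosphorylation by the liver's own BMP receptors with anything ALK7 contributes directly. The starved cells told me mainly about that second source. In liver I also have something to lose, since ALK7 uses Activin type II receptors that BMP complexes use too. If those are limiting, and Smad2/3 keeps ALK7 occupied, the band could actually weaken. I shouldn't promise induction.

I need two predictions, then. Lysates have no spatial pattern, so I'll create low and high baselines using primary hepatocytes without and with BMP6. Comparing construct against empty vector will reveal direct gain in the first condition and any net loss in the second. Control liver goes on every membrane so that I don't mistake suppression for a bad blot.

If the band weakens, my priority is adding ACVR2A at an unchanged ALK7 dose, alongside ACVR2A alone. A rebound specific to the combination, even an overshoot, would fit sequestration. I'd still only be inferring it, because ACVR2A might just make ALK7 work harder. With modest expression or plentiful partner, I may see no suppression at all.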